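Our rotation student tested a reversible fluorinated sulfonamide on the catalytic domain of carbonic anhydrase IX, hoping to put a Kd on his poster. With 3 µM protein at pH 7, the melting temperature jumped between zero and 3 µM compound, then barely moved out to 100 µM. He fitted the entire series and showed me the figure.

This shape can arise with picomolar inhibitors, perhaps because dissociation lags behind heating. His equilibrium fit expects a continuing rise, so it misreads the level tail as weaker binding. I advised checking active protein and running the ligand-depletion curve through only the compound-free Tm and the first saturated well, near 3 µM. Evidence for doing so is slim, so he should also titrate at pH 5, where affinity is lower. Dividing both constants by (1 + 10^(pKa,sulfonamide − pH))(1 + 10^(pH − pKa,zinc-water)) gives intrinsic values, which should differ by no more than about twofold.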